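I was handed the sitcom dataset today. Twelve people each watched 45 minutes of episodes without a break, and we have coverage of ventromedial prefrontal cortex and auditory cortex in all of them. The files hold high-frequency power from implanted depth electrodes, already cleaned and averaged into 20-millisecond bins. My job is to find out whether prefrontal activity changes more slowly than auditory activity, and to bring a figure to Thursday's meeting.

Long timescales in this region make me pause, because it sits just above the sinuses. In smoothed fMRI, voxels with poor signal there can show prolonged autocorrelation, perhaps because breathing and movement act on steep field gradients. Reports conflict, so with BOLD data I would check by plotting decay against temporal signal-to-noise ratio.

These recordings come from electrodes, though. Susceptibility dropout belongs to MR imaging and has no way of entering a voltage trace. I can use the ordinary analysis without that adjustment.

I will compute each contact's autocorrelation out to where it flattens, then take the median curve for each region in each person. I will fit A(t) = a·exp(−bt) + c and find the time to reach 0.1 as ln[a/(0.1 − c)]/b, flagging fits with c ≥ 0.1. Then I will run a paired comparison across people and try a second threshold.

Thursday's figure will show one line per person joining the two regions. If the prefrontal values are reliably longer, I will report slower prefrontal activity.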